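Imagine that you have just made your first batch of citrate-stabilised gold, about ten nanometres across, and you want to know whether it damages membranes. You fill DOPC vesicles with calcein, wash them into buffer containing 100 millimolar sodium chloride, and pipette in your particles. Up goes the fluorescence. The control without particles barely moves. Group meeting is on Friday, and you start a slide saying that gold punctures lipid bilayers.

Repeat the assay in sucrose before you finish that slide. Keep the vesicles, dose, buffer and pH the same, match both media to the osmolarity inside, and give each its own blank. Why bother? In low salt, this gold sticks to membranes and bends them, yet hardly any dye escapes. Your control tested salt alone, and your sample tested salt plus gold. You never tested gold alone! If release disappears in sucrose, check for sugar protection by omitting both osmolytes, again with a blank. If only saline gives release, call it salt-dependent leakage.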